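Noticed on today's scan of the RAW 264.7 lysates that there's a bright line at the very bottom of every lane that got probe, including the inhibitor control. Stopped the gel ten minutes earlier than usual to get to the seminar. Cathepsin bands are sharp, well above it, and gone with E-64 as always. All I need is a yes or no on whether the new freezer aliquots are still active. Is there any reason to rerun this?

No, there's no reason to rerun it, and yes, the new aliquots are active. Sharp cathepsin bands that disappear with E-64 are exactly the evidence you need.

The bright line is almost certainly unreacted probe running at or near the dye front. It appears in every lane that got probe because the probe is in excess, and it stays in the inhibitor control because E-64 blocks the enzymes without affecting the dye's fluorescence. Normally it would have run off the bottom, and stopping ten minutes early simply kept it on the gel. Since your bands are well above it, it doesn't affect the result.

If the line is dominating the display, set the contrast using just the cathepsin region and keep the uncropped original for your records. A note that the gel was stopped early will explain the line to anyone who looks at the scan later.

Next time, let the dye front run off as usual. If you have to leave early again, slice off the bottom strip before scanning, which also stops free probe from diffusing into the rest of the gel or setting the automatic exposure. For now, mark the aliquots as tested and go ahead and use them.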